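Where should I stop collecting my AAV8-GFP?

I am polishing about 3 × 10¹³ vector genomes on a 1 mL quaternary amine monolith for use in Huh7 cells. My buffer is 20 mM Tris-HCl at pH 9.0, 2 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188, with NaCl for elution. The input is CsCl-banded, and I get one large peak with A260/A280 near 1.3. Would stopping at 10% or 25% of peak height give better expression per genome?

Neither cutoff helps much if the unwanted particles lie inside the peak. Some full AAV8 capsids have their negatively charged VP1-unique region outside the shell, and they travel with your band in CsCl. Magnesium determines whether the column separates them. They resolve at 10 mM and mostly overlap at zero, while your 2 mM remains unverified for AAV8.

Raise MgCl₂ to 10 mM for equilibration, wash, and elution, leaving it out of the load diluent. Run linearly to around 250 mM NaCl and stop pooling at the valley before the late peak. Bring the pool to neutral pH promptly. If no valley appears, compare 2, 5, and 10 mM using small injections.

To identify the late material, blot intact capsids with a VP1u antibody, including an aliquot heated for 15 minutes at 60°C as a positive control. Do not simply label it deamidated, as that difference is small.

Any expression benefit should be modest. The lower potency is only tentatively established, so run Huh7 dose curves normalized to genomes.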